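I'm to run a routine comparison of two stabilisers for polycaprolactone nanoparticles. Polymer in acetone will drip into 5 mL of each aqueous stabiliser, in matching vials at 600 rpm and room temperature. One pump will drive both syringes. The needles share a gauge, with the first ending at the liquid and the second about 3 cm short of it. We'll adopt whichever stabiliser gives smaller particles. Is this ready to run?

The stirring is matched, but only one feed gets a free fall. Equal rotation needn't mean equal mixing in so little liquid, probably because a falling drop punches down into the moving bulk while a gently placed one spreads overhead. Anything that forms during mixing can inherit the difference.

Here the second vial may mix sooner, and quicker mixing often gives smaller particles. I could credit the second stabiliser with something its needle did.

In aqueous ethanol at this scale, a fall of a few centimetres shortens mixing about five- to eightfold under brisk stirring. Doubling the speed gives only three- to fivefold, and I'd never accept one vial turning twice as fast as the other. For acetone dripping continuously into water this is only a suspicion, and I can't assume a fixed correction, since the benefit can fade when circulation is weak.

So it isn't ready. I'll first time the dispersal of a drop in these vials and solvents at 0, 1.5 and 3 cm, each at 200, 400 and 600 rpm, filming an indicator change four times per setting. Having picked a combination that mixes reproducibly, I'll clamp both needles at that distance from the liquid and compare the stabilisers on size, polydispersity and recovery.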